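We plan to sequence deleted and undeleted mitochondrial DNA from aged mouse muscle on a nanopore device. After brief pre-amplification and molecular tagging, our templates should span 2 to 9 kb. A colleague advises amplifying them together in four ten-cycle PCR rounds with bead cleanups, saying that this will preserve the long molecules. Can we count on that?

It works for HIV-1 proviruses, where it gives enough DNA for nanopore sequencing and retains bands from 700 bp to 10 kb. For mitochondrial templates it needs one comparison, for the following reason.

A template copied with efficiency e grows by (1 + e) each cycle. If a fraction r passes through each of three cleanups and transfers, its overall gain is (1 + e)^40 × r³. With constant efficiencies, the long-to-short ratio therefore changes by

[(1 + e_long)/(1 + e_short)]^40 × (r_long/r_short)³.

Merely dividing the cycles leaves the first factor unchanged. Fresh rounds may alter the efficiencies, but long extensions and size-selective beads could equally explain the survival of long products. The demonstrated benefit of splitting is yield.

Divide a tagged sample containing known long and short mitochondrial templates. Give half one 40-cycle run, and half four ten-cycle rounds with 1.0× bead cleanups, transferring 10 µl of each 30 µl eluate. Use ten-minute extensions at 65°C with LongAmp Taq for both, then compare yields and bands.

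If the single run gives enough DNA with long products, use it. If only the rounds do, use those. If neither does, try limiting dilution first.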